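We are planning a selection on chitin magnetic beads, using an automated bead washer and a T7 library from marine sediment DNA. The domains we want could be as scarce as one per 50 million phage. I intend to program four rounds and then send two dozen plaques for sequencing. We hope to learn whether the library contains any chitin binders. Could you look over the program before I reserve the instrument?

Reserve it for longer, because two dozen negative plaques at round four wouldn't answer your question. In coated wells, a fucose-binding T7 clone takes six or more rounds on mucin to rise from one in 10⁸ to about a tenth of the pool. Picking after three or four is likely to miss it even though selection is working. Whether chitin binders on beads rise at that pace isn't established, so test your washer program first.

Make several dilutions of a known chitin-binding clone in insertless phage, including one in 50 million. Run them with the same beads, washes and elution as the library. After each round, use plaque PCR to follow the clone, and record when it reaches about 10%. If you never see it, review the bead surface, washing and elution. Don't shorten the library run because the control is quick, as unknown binders may be slower.

Afterward, sequence inserts of recurring size and confirm binding with purified protein. Treat six rounds as your minimum and program eight, extending that if the control takes longer.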